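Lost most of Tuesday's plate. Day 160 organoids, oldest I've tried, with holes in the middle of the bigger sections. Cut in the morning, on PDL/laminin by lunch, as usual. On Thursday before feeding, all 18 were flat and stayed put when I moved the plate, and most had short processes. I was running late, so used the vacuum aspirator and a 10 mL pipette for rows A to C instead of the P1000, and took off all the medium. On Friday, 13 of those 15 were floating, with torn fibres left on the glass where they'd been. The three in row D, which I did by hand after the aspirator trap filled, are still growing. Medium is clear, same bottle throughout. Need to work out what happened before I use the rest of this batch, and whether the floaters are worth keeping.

Thursday's feed almost certainly tore them off. They were attached beforehand, the hand-fed row survived, and the fibres left behind show that the coating held. Full aspiration drags the meniscus across the slices, and a 10 mL pipette adds a strong jet. Age and central holes, probably old necrotic cores, may make them more fragile but don't explain the row pattern.

Go ahead with the rest of the batch, cutting and plating on the same day as usual. Sections with holes are fine if the rim is healthy. Leave them for two to three days, then do half changes with the P1000, dispensing warm medium slowly down the wall and keeping the slices covered. If you're running late, postponing the feed until morning is safer, provided the medium isn't yellow.

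The floaters are worth keeping if they're still cohesive, as most cell bodies should remain in the slice and can regrow processes. Replate them today on fresh PDL/laminin, because slices left floating for days can stop sticking. Trim any that have rounded up, though this may not restore their grip. Barely cover them overnight, then top up gently. A small drop of Matrigel will hold any that won't settle.

Discard those that crumble or show no regrowth within a week. Label the survivors as replated and leave them out of outgrowth comparisons, along with the two that hung on in rows A to C.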